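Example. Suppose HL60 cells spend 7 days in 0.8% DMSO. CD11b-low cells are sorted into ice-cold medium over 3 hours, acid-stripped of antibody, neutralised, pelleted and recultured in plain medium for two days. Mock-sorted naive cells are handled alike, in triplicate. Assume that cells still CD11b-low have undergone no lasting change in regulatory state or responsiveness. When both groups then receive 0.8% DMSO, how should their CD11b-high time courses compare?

DMSO pushes HL60 cells towards a neutrophil-like state over several days, and surface CD11b rises as they go. How quickly a culture accumulates CD11b-high cells depends on the state its cells start in and how readily they respond. A cell that retains nothing from its first week of exposure therefore starts again from the beginning.

Could the sort itself make the groups differ? Three hours in the cold and an acid wash may stress the cells, but the naive cells undergo both, and each group has two days to recover. Collecting the dim cells could also enrich for slow responders, but that requires a pre-existing difference stable enough to persist through days of growth, which is an extra assumption this example does not make.

The two time courses should therefore overlap within the scatter of the triplicates. Both will begin with few CD11b-high cells, show the same lag, and rise at the same rate to a similar fraction by day 7. The earlier week in DMSO gives no head start.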